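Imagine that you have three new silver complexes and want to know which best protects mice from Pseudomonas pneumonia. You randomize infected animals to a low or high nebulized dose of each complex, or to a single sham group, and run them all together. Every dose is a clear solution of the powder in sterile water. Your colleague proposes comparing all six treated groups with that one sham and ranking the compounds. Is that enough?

Think about when a shared vehicle causes trouble. Some candidates will not dissolve, so someone puts the whole panel in DMSO and expects its effect to cancel. There is limited evidence that DMSO can take away most of the high-dose benefit of a soluble silver compound, and a sham cannot show that, because it contains no drug. In that situation you keep soluble compounds in water, give each vehicle a sham, and add arms that test the soluble compounds in DMSO too.

Now look at what goes into our nebulizer. All three powders dissolve in water at every dose. No animal inhales a cosolvent, so your colleague is right, and we proceed as usual.

First, give the infected sham the aqueous vehicle on the same schedule as the treated animals. If your nebulizer needs ions to make an aerosol from drug-free water, add about 1 mM phosphate buffer.

Second, follow every group for the same period, with the same humane endpoints, preferably scored by someone who does not know the assignments.

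Third, calculate the benefit for each compound at each dose. That is the proportion surviving in the treated group minus the proportion surviving in the sham. Put a confidence interval on it.

Fourth, plot the survival curves and fit a survival model that lets each compound have its own dose response. Allow for multiple comparisons when you test the differences.

Finally, rank the compounds at matching doses by comparing them directly. Small groups may leave two candidates indistinguishable, and if so, say that. Should survival fall at a higher dose, investigate the compound's toxicity and its delivery.

You need no second sham and no bridging arms. They would spend animals on a solvent that has no part in this experiment.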